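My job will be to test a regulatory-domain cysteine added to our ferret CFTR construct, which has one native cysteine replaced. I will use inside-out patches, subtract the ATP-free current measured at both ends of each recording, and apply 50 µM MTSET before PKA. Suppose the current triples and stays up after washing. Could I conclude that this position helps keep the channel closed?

A deteriorating seal comes to mind first, but the bracketing ATP-free measurements would expose that.

What I haven't examined is the house construct. A familiar stock can generate the very effect one hopes to cause. Vgat-FlpO mice, used to target inhibitory neurons, can have postoperative seizures before anyone kills those neurons, possibly owing to the insertion itself.

My equivalent would be stimulation without the added cysteine, giving me a false hit. MTSET can durably triple human C832A-CFTR current, and MTSES can irreversibly inhibit it, probably via native cysteines. Responsive sites rise nearer 12- to 21-fold. Reports conflict, and for ferret I can only suspect it.

So tripling alone wouldn't even establish labeling. I will first give the parent three minutes in 1 mM ATP, MTSET to a plateau, and a wash. Only a significantly larger fold rise in the identically treated mutant will count.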